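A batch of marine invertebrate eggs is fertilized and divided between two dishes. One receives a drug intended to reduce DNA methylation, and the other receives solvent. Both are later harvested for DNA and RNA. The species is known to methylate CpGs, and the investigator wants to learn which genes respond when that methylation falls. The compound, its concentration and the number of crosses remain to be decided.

A cytidine analog must enter DNA to trap methyltransferases. Trapping can both reduce methylation and harm cells, and the balance differs even between related species. Mammalian potency therefore predicts neither survival nor loss, which may be only a few percent at tolerable doses.

Both must consequently be measured. Screen compounds in parallel against matched solvent, including zebularine (10, 25, 50 and 100 µM) and GSK-3484862 (about 5 µM), which inhibits DNMT1 without incorporation but also needs testing. Assay at least three crosses by shallow enzymatic methyl sequencing with conversion controls.

Let m be methylated CpG calls divided by all CpG calls. Siblings share a baseline, so m(control) − m(treated) isolates each cross's loss. Select the lowest dose with reproducible loss, gastrulation and an intact body plan.

If losses have mean d and standard deviation s, their standard error is s/√n. Reaching 80% power requires d to span about 2.8 standard errors. Solving, with a small-sample allowance, gives n ≈ 8(s/d)² + 2 crosses.

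Confirm loss globally, since it may be scattered. Linking it causally to expression requires independent evidence.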